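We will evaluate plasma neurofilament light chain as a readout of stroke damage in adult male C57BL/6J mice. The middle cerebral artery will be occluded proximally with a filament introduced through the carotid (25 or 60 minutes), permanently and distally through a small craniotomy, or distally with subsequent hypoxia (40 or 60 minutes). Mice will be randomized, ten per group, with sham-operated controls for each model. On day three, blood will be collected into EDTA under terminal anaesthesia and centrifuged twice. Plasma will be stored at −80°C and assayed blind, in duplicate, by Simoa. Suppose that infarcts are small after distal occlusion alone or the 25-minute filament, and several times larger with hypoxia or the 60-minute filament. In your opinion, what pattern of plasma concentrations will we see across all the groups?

I start from what neurofilament light reports, which is injury to axons anywhere, central or peripheral. By day three, infarcts should be releasing plenty, so within each model more damage should mean a higher concentration. But what does each operation release without an infarct?

The filament approach involves dissecting and retracting beside the vagus, hypoglossal and superior laryngeal nerves, and usually tying off carotid branches, which can leave tissue outside the brain ischaemic. Large peripheral axons are rich in neurofilament, and their contents reach blood without crossing the blood–brain barrier. The distal approach injures the temporalis and its small nerve branches, and drilling can heat or bruise cortex. Day three falls well within the period when these damaged axons are degenerating.

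Is that enough to matter? It needn't rival a large infarct to disturb the ranking, only a small one. Resting concentrations are low and a mouse has only about a millilitre of plasma, so a modest nerve injury could plausibly raise levels severalfold. I suspect the neck surgery will contribute more than a careful small craniotomy, although that depends on the surgeon and on whether shams receive ligation and filament insertion. Hypoxia without occlusion should add comparatively little.

I therefore expect the highest concentrations after the 60-minute filament and distal occlusion with hypoxia, with 60 minutes of hypoxia exceeding 40 only insofar as it enlarges the injury. The 25-minute filament and distal-only groups should be lower, probably in that order. However, I don't expect a common low sham baseline. Shams, most likely the filament shams especially, will be elevated and may overlap the small-stroke groups, so concentrations won't map onto infarct size along one curve. I would add unoperated mice, compare each stroke group with its own sham, and relate concentration to infarct volume within each model.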